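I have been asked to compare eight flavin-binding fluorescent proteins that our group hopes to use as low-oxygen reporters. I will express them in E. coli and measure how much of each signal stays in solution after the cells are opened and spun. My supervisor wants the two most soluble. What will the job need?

I can't go by glow, because a bright fluorescent protein can be mostly insoluble. I would normally reach for the sonicator, but bench experience with GFP-like proteins is that it can make a poorly soluble one look good. That result isn't consistent across labs, and mine belong to another family, so I need my own check.

I'll grow matched replicates with an empty vector and a soluble control. For three candidates and the control, half of each culture gets sonicated and half gets 15 minutes of rocking in B-PER detergent, at 4 mL per gram of wet cells. Both get 10 minutes above 20,000 × g. After resuspending pellets to matching volumes and subtracting background, I'll divide supernatant fluorescence by supernatant plus pellet.

Agreement would let me use either method. If sonication releases more, I'll run both supernatants on a size-exclusion column. Extra aggregates would favor the detergent, and extra normal-sized protein would suggest that it under-extracts.

My working choice is B-PER alone, and I'll recommend two proteins only after confirming them by size exclusion.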